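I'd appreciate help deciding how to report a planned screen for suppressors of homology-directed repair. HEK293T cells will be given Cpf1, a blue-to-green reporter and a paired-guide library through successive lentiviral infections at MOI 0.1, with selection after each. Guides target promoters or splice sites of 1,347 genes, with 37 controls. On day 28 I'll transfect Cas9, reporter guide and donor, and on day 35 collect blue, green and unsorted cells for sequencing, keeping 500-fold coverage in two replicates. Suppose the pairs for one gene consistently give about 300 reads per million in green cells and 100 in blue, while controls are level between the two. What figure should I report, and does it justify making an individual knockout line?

My first thought is whether single integrated copies of Cpf1 and the guide pair can edit quickly enough. At MOI 0.1, about 95% of infected cells carry one copy, so expression may be modest. But integrated nucleases generally accumulate edits over roughly one to two weeks, and waiting until day 28 should allow that plus several divisions to dilute existing protein. Weak guides could still miss some genes. For this gene, though, incomplete editing would shrink the enrichment, and it wouldn't create a consistent threefold difference.

Next I wonder whether green cells run short. If the library holds roughly 10,000 pairs, 500-fold coverage means five million green cells, or about 100 to 250 million sorted at an illustrative 2 to 5% conversion. That is a substantial sort, but with coverage maintained, 300 versus 100 reads per million represents about 1,500 versus 500 cells. Sampling noise of around 5% is tiny beside that difference.

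I also consider what blue represents. It includes uncut cells, while many end-joining outcomes go dark, so green over blue isn't exactly the fold change in HDR frequency. A knockout that increased delivery or cutting could raise it too. The unsorted sample helps here: a value near 100 would confirm a gain in green, whereas one near 300 would point to loss from blue. The latter would require this knockout to remove about two thirds of the cells that would otherwise stay blue, which seems much less likely.

I would report threefold enrichment in green over blue, or a log2 fold change of about 1.6 relative to controls, alongside the individual pairs, both replicates and the unsorted comparison. That identifies a candidate HDR suppressor and does justify an individual knockout line, in which you can measure the actual change in HDR frequency.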